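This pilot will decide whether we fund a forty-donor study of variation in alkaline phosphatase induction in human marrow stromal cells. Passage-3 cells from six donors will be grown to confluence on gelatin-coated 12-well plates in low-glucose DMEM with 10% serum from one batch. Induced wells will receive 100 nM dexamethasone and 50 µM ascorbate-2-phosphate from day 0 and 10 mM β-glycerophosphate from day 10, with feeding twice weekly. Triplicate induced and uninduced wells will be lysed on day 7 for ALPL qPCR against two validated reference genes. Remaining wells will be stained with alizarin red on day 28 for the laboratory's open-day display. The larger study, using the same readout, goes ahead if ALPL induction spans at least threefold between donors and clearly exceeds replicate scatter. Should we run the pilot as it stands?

The decision rests on the day 7 lysate, so I need to know what those cells will have experienced by then. They will have spent a week at confluence with dexamethasone and ascorbate-2-phosphate, and no β-glycerophosphate. That omission looks awkward, but β-glycerophosphate mainly supplies phosphate for mineral deposition. Dexamethasone raises ALPL transcription in human marrow stromal cells without it, and a week is normally enough to see the rise.

Could the stimulus fade between feeds? Plain ascorbate would oxidize quickly, but the phosphate derivative is much more stable, and 100 nM dexamethasone remains an ample dose on a twice-weekly schedule. Serum contributes its own steroids and growth factors, but every donor meets the same batch.

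I also wonder whether the cells will stay attached. A confluent layer laying down collagen builds tension and can peel off gelatin, perhaps unevenly between donors. That is mostly a hazard of the later weeks, though, and the RNA will already have been collected. Peeling or nonspecific mineral at day 28 could spoil the display without touching the funding decision.

That leaves whether a threefold spread would mean what I want it to. Uninduced cells express ALPL too, so a donor with a high baseline may show a small fold change. That is a real part of variation in induction, and the matched uninduced wells will let me see it. Dexamethasone could shift a reference gene, but two validated references address that. Triplicate wells capture culture and assay scatter, and a threefold difference is about 1.6 cycles, comfortably above what competent replicates typically show. Six donors cannot give a precise population variance or separate the person from the cell preparation, but the pilot only has to show that there is enough variation in this same readout to merit a larger study.

I am confident that the design can answer that question, although I cannot say whether these donors will clear the threshold. I would run the pilot as it stands.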